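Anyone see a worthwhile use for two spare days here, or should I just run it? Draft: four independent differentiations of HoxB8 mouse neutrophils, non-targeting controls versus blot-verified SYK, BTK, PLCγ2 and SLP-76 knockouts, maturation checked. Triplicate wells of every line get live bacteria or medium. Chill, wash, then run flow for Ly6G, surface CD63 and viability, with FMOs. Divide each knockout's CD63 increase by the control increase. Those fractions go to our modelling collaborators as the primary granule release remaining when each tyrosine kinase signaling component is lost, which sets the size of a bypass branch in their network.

Four independent differentiations cover batch variation, the blots establish protein loss, and the maturation check makes a developmental block an unlikely explanation for a weak response. Viability staining excludes dead cells whose internal CD63 becomes accessible to antibody, while medium wells account for differences in resting signal. More replication or gating controls would add little.

The calculation, however, requires a unit of surface CD63 to represent the same amount of release in all five lines. With live bacteria, primary granules have two destinations. Some fuse with the plasma membrane, exposing CD63 and discharging their contents outside. Others fuse with phagosomes, where CD63 is hidden from surface staining. Fusion with a phagosome that is still open can also spill enzymes into the medium before the membrane is carried inside.

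If every line divided its granules among these routes in the same proportions, normalising to the control would cancel the effect. But SYK and its partners also contribute to phagocytosis, to an extent that depends on the receptors engaged. A knockout that engulfs poorly could leave more CD63 on stalled cups at the surface, while controls internalise theirs after releasing some contents. Its ratio would then overstate the remaining secretion, and the model would assign the excess to a bypass. This is a risk rather than a certainty, but nothing in the panel would reveal it, and it bears directly on the number being handed over.

The material needed to test it is the supernatant that would otherwise be discarded. The two days should go to measuring released myeloperoxidase from the same stimulated and medium wells, expressed as a share of each line's total in unstimulated cell lysates and read alongside the planned viability data. If the knockout-to-control fractions agree with those from CD63 within the variation among differentiations, send the flow fractions as drafted. If they diverge, send the myeloperoxidase fractions as the estimate of extracellular release, and label the CD63 values as surface exposure only.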